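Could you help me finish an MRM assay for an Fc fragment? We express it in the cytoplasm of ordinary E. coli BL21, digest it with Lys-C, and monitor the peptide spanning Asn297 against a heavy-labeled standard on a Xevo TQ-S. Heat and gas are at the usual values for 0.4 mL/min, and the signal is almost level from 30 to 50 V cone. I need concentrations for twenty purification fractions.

Ordinary peptide tuning will do. This stretch of Fc needs special care when it carries a glycan and you want glycoform proportions. In that case, desolvation heat and gas can knock off sialic acids even while the cone response looks level. Your protein comes from standard BL21, which does not N-glycosylate it, so Asn297 has no sugar to lose.

Keep the heat and gas that suit your flow, and set the cone at 40 V, in the middle of the plateau. Choose the strongest interference-free backbone fragment as the quantifier, add one or two qualifiers, and optimize their collision energies. Add equal amounts of heavy standard to all samples and calibrators, preferably making the calibrators from purified Fc digested alongside the fractions.

Plot the light-to-heavy area ratio against concentration and read your unknowns from that curve. Include blanks and independent quality controls, confirm that digestion is consistent across your purification buffers, and dilute any fraction above the calibrated range. You can then report all twenty concentrations.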